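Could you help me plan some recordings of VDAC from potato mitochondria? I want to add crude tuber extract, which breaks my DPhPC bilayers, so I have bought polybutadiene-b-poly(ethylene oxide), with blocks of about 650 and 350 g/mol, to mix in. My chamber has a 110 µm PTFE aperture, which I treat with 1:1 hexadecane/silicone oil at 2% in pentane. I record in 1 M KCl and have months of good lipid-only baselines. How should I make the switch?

The most important change is to drop the silicone oil. Your bilayers have behaved because DPhPC works with either that mixture or hexadecane alone. The hybrid is reported to leak with the mixture, so keeping your routine could add current that you would attribute to VDAC or the extract.

1. Mount unused PTFE film in a chamber with no silicone residue, and use a clean syringe. The oil stays behind as the membrane's supporting rim, so simply making another membrane will not remove it.
2. Put a drop of 4% v/v hexadecane in pentane on the aperture and give it about two minutes to evaporate. Treat your DPhPC controls this way too.
3. Add buffer, then spread a 1:1 lipid/polymer blend at 5 mg/mL in pentane. Take the buffer level below the hole and back above it, then leave the membrane for five to ten minutes.
4. Check that the capacitance fits a thin membrane, because a plug of oil also insulates well.
5. Before adding protein, record steady currents at zero and 100 mV. Calculate G = [I(V) − I(0)]/V. A reasonable target is under 0.1 nS, equivalent to 10 pA here.
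6. Test lipid and hybrid with both your old and new pretreatments, making several independent membranes per combination and keeping the silicone equipment separate. Extra conductance found only in the hybrid with silicone points to incompatibility. If hybrids leak with both, look at other causes, including the polymer.
7. Insert VDAC into sealed hybrids and measure its conductance afresh before introducing extract. Pore conductances from pure lipid may not carry over.

Step 6 matters because the warning rests on a qualitative observation in 150 mM NaCl. I would expect your stronger electrolyte to drive more current through any leak, but that is an inference. Finally, expose a pore-free hybrid to your extract to learn how much recording time you have.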